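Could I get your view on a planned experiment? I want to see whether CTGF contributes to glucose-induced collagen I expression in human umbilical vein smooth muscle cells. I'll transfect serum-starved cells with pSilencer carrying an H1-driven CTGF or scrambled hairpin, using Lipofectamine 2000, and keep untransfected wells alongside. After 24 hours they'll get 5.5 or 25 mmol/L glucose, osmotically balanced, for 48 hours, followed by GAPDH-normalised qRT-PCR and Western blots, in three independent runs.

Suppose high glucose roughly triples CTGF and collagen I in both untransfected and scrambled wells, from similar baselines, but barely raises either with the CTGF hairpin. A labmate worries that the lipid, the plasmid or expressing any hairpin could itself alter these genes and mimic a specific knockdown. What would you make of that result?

I'd start with what your labmate's explanation predicts. Cationic lipid, plasmid DNA and hairpin expression can all stress cells or trigger innate responses, and those could alter matrix genes. But the scrambled wells receive the same lipid, backbone and promoter, and also express a hairpin. To explain your result, those shared features would have to erase almost all of a threefold induction. Instead, scrambled and untransfected cells start at similar baselines and respond equally. Any generic effect is therefore far too small to account for the difference.

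What the scrambled control cannot cover is something peculiar to the CTGF hairpin's sequence, such as its seed repressing another transcript needed for collagen induction. That is possible with any single hairpin. Here, though, it would have to block most of the collagen response independently, while the intended target, a known promoter of matrix production, is also demonstrably suppressed. I find the on-target explanation considerably more likely.

I also wonder about delivery, since primary smooth muscle cells often transfect poorly with plasmids. That could make the experiment underperform, because untransfected cells would keep responding and secreting CTGF. But it would pull the result towards no difference. If CTGF induction is nearly abolished across the whole well, as you suppose, delivery was evidently sufficient.

I would read the result as good evidence that CTGF contributes substantially to glucose-induced collagen I expression in these cells. Your existing controls answer your labmate's concern, and the osmotic balancing supports an effect of glucose itself. A second, non-overlapping hairpin or rescue with hairpin-resistant CTGF would strengthen the claim of sequence specificity, but the experiment is sound as planned.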